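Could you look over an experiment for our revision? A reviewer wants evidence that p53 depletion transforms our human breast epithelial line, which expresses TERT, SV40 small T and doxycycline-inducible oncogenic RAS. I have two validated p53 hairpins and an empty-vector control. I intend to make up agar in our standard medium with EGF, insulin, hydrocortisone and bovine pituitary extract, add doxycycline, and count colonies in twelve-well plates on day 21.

I would change the first three days. Your medium may let the vector control grow so well that neither hairpin appears to do anything. A brief period without supplements, while RAS is active, can expose the restraint imposed by p53.

1. Expand the cells without doxycycline and rinse them in unsupplemented medium.
2. Prepare a 0.6% base, a 0.35% cell layer and an overlay, each containing doxycycline but no EGF, insulin or hydrocortisone. Leave out the pituitary extract too, as it also supplies growth factors.
3. From day 3, feed equal volumes of complete medium with fresh doxycycline every two to three days until counting.
4. Include fully supplemented and doxycycline-free wells for each line.

The three-day interval comes from one tamoxifen-activated system, and doxycycline may need different timing. Use adherent cultures to check how soon RAS appears without supplements and how well each line survives. Lengthen the interval if vector colonies remain numerous, and shorten it if nothing grows.

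Describe any effect to the reviewer as p53-dependent colony formation following temporary supplement deprivation.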